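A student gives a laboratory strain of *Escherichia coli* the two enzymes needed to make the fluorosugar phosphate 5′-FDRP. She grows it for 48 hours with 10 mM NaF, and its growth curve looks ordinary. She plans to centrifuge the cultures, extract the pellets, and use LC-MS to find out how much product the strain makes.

**What could her extracts miss?** They could miss most of the product. In fluoride-fed *Pseudomonas putida*, 5′-FDRP collects mainly in the medium despite its charge. Whether *E. coli* behaves similarly needs checking.

**Doesn't ordinary growth rule out escape?** No. Fluoride can damage membranes while growth looks normal, and charge only limits diffusion through intact membranes. Export is also possible.

**What should she do?** She should add up the recovery-corrected amounts in medium, wash, and pellet, and compare propidium iodide staining after a day with NaF, equimolar NaCl, or no added salt.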